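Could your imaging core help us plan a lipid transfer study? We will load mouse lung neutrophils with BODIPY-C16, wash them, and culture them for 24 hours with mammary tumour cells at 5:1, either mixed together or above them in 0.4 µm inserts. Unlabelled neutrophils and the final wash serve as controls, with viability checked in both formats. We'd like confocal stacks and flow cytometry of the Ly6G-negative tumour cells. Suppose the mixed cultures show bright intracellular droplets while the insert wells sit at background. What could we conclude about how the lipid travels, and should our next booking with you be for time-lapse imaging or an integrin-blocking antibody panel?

In the mixed wells, a tumour cell sits within microns of several loaded neutrophils. In the insert wells, it sits perhaps a millimetre below a membrane. You have removed contact, but you have also diluted anything the neutrophils release and put a large adsorbing surface in its way. BODIPY-C16 is hydrophobic and can stick to plastic, larger vesicles will not cross 0.4 µm pores, and smaller ones may cross inefficiently. Lipid travelling entirely through the medium could therefore give you bright mixed cultures and blank insert wells.

Your controls deal with other worries. Unlabelled neutrophils cover autofluorescence, a clean final wash argues against carried-over dye, and the stacks will distinguish internal droplets from neutrophils stuck to the surface. The viability check will show whether the cells fare worse in one format. Even with equal survival, though, many neutrophils die within 24 hours, and only the mixed tumour cells can reach the corpses. Having eaten and digested one, a tumour cell could be both bright and Ly6G-negative.

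So you could conclude that the label reaches tumour cells efficiently when they share a compartment with neutrophils, but not that it requires contact. An integrin panel would assume that requirement, and blocking might reduce transfer just by loosening clusters. Time-lapse could catch engulfment, but it could easily miss small vesicles, and touching cells would not prove that lipid passed at the junction.

I would hold both bookings and run a medium transfer first. Collect medium from labelled mixed cultures, remove cells with a gentle spin, and leave it unfiltered. Put equal portions directly onto fresh tumour cells and above them in cell-free inserts, then read both by flow. If only direct addition labels them, the insert was holding back released material, and fractionating that medium comes next. If both work, transfer still needs no contact with intact neutrophils, and the same follow-up applies. If neither works, contact, engulfment and very short-range release remain open, and that is when to book time-lapse.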